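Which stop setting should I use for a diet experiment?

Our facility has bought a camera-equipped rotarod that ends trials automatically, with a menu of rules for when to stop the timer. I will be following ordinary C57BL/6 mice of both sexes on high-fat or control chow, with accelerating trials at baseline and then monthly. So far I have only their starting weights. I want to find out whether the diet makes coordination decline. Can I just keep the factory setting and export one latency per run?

Set it to stop only at a fall or the time limit, usually 300 seconds, and save the video. You need two times per run.

Mice that can no longer keep up often grab the rod and revolve with it. Heavier animals may do this less well, so your high-fat group could fall earlier despite walking equally long. A falls-only export would invite you to blame coordination. A rule that stops at the first revolution would miss the loss of holding on altogether.

1. Record when each mouse first completes a full revolution while clinging, and let the run continue.
2. Count all such revolutions, checking any automatic detection against the footage. Label runs that have none or that time out.
3. Let T be total time and W be time to the first revolution, with W = T if there is none. Calculate R = T − W. Any later walking stays in R.
4. Model T, W, R and the count by diet, sex and month, with repeated trials within mouse. If R has many zeros, bootstrap its intervals by drawing whole animals with all their runs.
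5. At each visit, the group differences in means satisfy ΔT = ΔW + ΔR. See which term carries the gap.

A lower W is consistent with worse coordination. A lower R with fewer revolutions and similar W points toward reduced ability or motivation to hang on. Before declaring walking preserved, make sure its confidence interval excludes a decline that would matter.

Weigh the mice at every visit, and measure grip strength before calling them weak. Assess learning separately from gains across trials, and add a faster ramp if timeouts are frequent.

I cannot say which pattern your diet will produce. If the footage shows that hardly any mice revolve at any visit, plain fall latency is enough. If you lose the footage and have only falls, report any deficit as reduced rotarod performance, and say that coordination, grip and motivation could not be separated.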